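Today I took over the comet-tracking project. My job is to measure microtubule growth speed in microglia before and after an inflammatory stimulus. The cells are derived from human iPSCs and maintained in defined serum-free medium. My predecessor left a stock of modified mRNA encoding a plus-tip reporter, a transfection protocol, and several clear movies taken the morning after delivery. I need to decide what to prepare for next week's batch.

A quick switch to AAV-DJ would borrow an expectation from the wrong cells. That capsid can make mRNA unnecessary in neonatal mouse microglia kept in serum, labeling them in two days, though results differ among labs and I would test it first. Mine are human and serum-free, so I have no grounds to replace a working method. I'll transfect the mRNA as written and image the next morning. Before measuring speeds, I'll confirm distinct comets and compare inflammatory markers with those of mock-transfected and untreated wells.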